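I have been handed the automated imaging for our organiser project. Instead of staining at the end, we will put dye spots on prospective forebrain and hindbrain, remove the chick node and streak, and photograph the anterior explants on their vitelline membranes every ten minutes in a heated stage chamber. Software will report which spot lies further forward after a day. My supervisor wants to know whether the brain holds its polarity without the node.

Dye will travel with the tissue, so changing the readout does not protect me. With an open slot and loose confinement, the neural halves can collide and push backwards, swapping my spots mechanically.

Before loading the chamber, I will clear yolk and saline, press the edges together with an eyelash knife, and burn a close, complete ring of membrane spots with a soldering iron at about 250°C. That should let the midline heal facing the right way. The evidence is only illustrative, so I will check my first movies for reopening.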